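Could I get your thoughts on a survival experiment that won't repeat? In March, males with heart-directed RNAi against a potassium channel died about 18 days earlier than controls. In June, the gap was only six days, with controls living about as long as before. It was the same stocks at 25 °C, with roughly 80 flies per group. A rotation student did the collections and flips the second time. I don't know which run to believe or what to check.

Treat the direction as encouraging and the size as unsettled. Twelve days is a lot for sampling noise with 80 flies, and steady controls suggest that June's knockdown group changed. I would check these in order:

1. Some June flies may have lacked the knockdown, through non-virgin mothers or missed balancers. Ask the student to show you how they sorted, and genotype any saved flies. Hold future virgins for four days to confirm that no larvae appear.
2. Handling may have differed. Sick flies suffer more from sticky food, crowding and long CO2 exposure, which could have inflated March's gap. Compare flip intervals and how stuck flies were scored, then standardize both. If you used a hand driver, which is also active in the wing hearts, look for blistered or torn wings that may trap flies, and ask whether the student discarded such flies. If you find damage, clip both wings from all flies, controls included, on eclosion day in the repeat.
3. Knockdown may have weakened through stock contamination or cooler rearing. Check markers, test the driver with UAS-GFP, log the shelf temperature and replace doubtful stocks.

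The quickest clue is to plot both runs by vial. An early drop in June followed by a control-like tail suggests mixed genotypes, a uniform shift suggests conditions or weaker knockdown, and a few odd vials suggest food or one bad cross.

Then repeat with fresh crosses and ten coded vials of 15 to 20 males per genotype, flipped three times weekly and split between you and the student. Unless you find a definite error, report all three runs, accounting for run and vial in the analysis.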